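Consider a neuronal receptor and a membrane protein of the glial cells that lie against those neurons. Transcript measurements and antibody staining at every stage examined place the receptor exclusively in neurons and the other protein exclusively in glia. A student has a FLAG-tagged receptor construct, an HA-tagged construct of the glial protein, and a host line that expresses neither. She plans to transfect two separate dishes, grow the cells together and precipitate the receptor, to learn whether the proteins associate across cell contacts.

Putting one protein in each population can mislead when a bait needs the partner in its own membrane before it can capture a copy next door. That possibility deserves attention when the two share a cell in the tissue, even at low levels. Here the neurons do not make the glial protein, so any natural complex must form without the receptor's cell expressing it. The student's plan already matches the tissue, and she should proceed with it.

1. Transfect one population with the FLAG-tagged receptor and another with the HA-tagged glial protein. Prepare empty-vector cells alongside them, and confirm that both proteins reach the surface.
2. About 24 hours later, detach the cells and plate the two populations together, densely enough to touch. Allow about 48 hours of co-culture.
3. In parallel, pair empty-vector cells with glial-protein cells to measure background binding to the beads. Pair receptor cells with empty-vector cells to check the specificity of the HA antibody. Keep the expression of each construct comparable wherever it is used.
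4. Grow and lyse some of each expressing population separately, and then combine the extracts. This sample shows how much association arises in the tube.
5. Precipitate with anti-FLAG, and blot the inputs and precipitates for FLAG and HA.
6. Divide the precipitated HA signal by the recovered FLAG signal in each sample containing receptor.

Association across contacts is supported if the co-culture ratio exceeds those of the antibody control and the combined extracts, while the sample without receptor stays clean. Because only one population makes the glial protein, its source is unambiguous.

A positive result does not show that the proteins touch directly or that the animal needs the complex. A negative result should be reported as no association detected under these conditions.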